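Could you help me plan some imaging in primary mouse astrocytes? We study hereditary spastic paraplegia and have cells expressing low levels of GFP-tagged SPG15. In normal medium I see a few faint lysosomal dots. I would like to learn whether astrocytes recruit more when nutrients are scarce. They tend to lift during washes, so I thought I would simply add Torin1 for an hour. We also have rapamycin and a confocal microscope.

Keep a true starvation arm, using coated coverslips and gentle washes, because Torin1 could give you the reverse answer. In HeLa cells, starvation brings AP-5/SPG11/SPG15 onto lysosomes, whereas an hour of mTOR inhibition strips away even the resting pool. The likely difference is that starvation frees mTORC1 from lysosomes, while inhibitors hold it there, possibly shutting the complex out. Astrocytes may differ, and there is no precise fold change to aim for, so test it this way.

1. Write out your predictions, giving most weight to where mTORC1 ends up.

| Condition | Kinase activity | Expected Rag state | mTORC1 location | SPG15 dots |
|---|---|---|---|---|
| Vehicle | High | RagA-GTP, RagC-GDP | Lysosomal | Baseline |
| Starvation | Low | RagA-GDP, RagC-GTP | Released | More |
| Inhibitor | Low | Presumably as fed | Trapped | Fewer |

2. Run vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin for one hour, giving the drugs in culture medium.
3. Stain mTOR and LAMP1 alongside SPG15. Confirm that mTOR disperses on starvation and remains punctate with the drugs. Substrate phosphorylation cannot separate those states.
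4. Amplify your faint signal with anti-GFP so that a loss is detectable. Find the floor with RagC knockdown or an hour of 100 nM wortmannin, which depletes the PI3P the complex needs.
5. Count dots per cell using the same threshold throughout, and keep the zeros. Divide each treatment's mean by the vehicle mean from the same preparation. Ignore overall brightness, since released protein can make a cell look brighter.
6. If the drugs reduce the count, repeat after RAPTOR knockdown, which removes lysosomal mTORC1 but spares SPG15 recruitment. The drug effect should vanish if trapped mTORC1 is responsible, although this rescue is only a proposal.

Describe competition cautiously in your write-up. GDP-locked RagC can recruit both complexes to the same organelles, and direct binding of AP-5/SPG11/SPG15 to the Rags has not been shown.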